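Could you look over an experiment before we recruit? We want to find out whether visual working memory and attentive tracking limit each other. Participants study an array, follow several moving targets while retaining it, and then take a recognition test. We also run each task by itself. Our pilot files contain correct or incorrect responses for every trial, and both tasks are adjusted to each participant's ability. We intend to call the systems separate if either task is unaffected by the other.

Put the two tasks on a common clock before collecting anything more. Your sequence encloses tracking within retention, where it may receive priority and shift the damage onto memory. An unaffected tracking score would therefore say little, despite your calibration and even if tracking were answered first.

1. Present the array and target markers jointly for about 1.2 seconds.
2. Hide the memory features and markers throughout several seconds of movement.
3. Bring up both test displays at the same moment.
4. Then request one judgement, selected at random. A second report could be disturbed by the first.

Keep these displays in the solo blocks, and keep solo accuracy near 75% so spare capacity cannot conceal a loss. Gather roughly 250 responses per task and load from each participant. Fit individual logistic regressions with task, load and their interaction, and look for a drop in each task.

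Which design change matters most remains uncertain, so compare schedules yourself if that concerns you. Mutual losses will show competition without locating it in encoding or storage.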